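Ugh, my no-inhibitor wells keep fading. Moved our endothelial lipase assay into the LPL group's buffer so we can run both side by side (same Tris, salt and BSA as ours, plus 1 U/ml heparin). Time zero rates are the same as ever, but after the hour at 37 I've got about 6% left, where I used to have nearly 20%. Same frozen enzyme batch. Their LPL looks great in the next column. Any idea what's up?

It's very likely the heparin. It stabilizes LPL, hence their healthy column, but at 1 U/ml it can speed the inactivation of soluble EL at 37°C, by an unknown mechanism. With time zero unchanged, your enzyme stock and readout look fine, and EL is being lost faster during the warm hour. Assuming simple decay, its half-life has dropped from about 25 minutes to 15, which heparin alone could explain.

Less likely, the buffers only match on paper. Tris adjusted at room temperature drops about 0.3 pH units at 37°C, so two groups can end up with different buffers from one recipe. BSA also varies by grade and lot, particularly fatty acid free versus ordinary fraction V. If you also adopted their plates or volumes, you could be losing more enzyme to the plastic. These become better bets if your enzyme already brings in much more than 1 U/ml heparin from the harvest.

One plate should settle it. Run your buffer and theirs, each with and without 1 U/ml of their heparin, from a single thawed aliquot. Take triplicates at 0, 15, 30 and 60 minutes, with no-enzyme blanks for each buffer, since a small background error matters at 6%. If the loss follows heparin, leave it out for EL. If it follows their base buffer, check the warm pH and swap in your BSA. If all four fade equally fast, go back to your original plates and volumes.

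For the side-by-side work, I'd use a shared base buffer and add heparin only to the LPL wells. If conditions must be identical, shorten the preincubation to 20 or 30 minutes, which should leave roughly 40% or 25%, or try room temperature, rechecking that your inhibitor still has time to act. Neither will do for ANGPTL3, because this much heparin blocks its inhibition of EL, and it acts poorly at room temperature anyway.

Keep no-inhibitor controls matched for both time and heparin, or the faster decay will look like inhibition, and don't trust percent inhibition from the 6% wells. If ANGPTL proteins are your inhibitors, compare potencies only in matched buffer without added heparin.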